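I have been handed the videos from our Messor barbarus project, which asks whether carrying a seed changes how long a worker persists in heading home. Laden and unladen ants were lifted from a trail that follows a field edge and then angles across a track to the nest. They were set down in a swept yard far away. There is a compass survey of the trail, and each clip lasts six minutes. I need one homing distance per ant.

The standard measure is distance to the first hard turn, but it assumes that everything afterwards is search. This trail has a corner, so that turn might start the second leg, even in an unmarked, unfamiliar yard. I could end up comparing when the groups change legs and calling it persistence.

I need directions before distances. I'll digitise whole clips, breaking paths wherever a turn tops 60° and lasts at least 20 cm. Each stretch gets a bearing from its own beginning. Within each load group, I'll test successive stretches for clustering using Rayleigh's Z, the number of ants times the squared mean resultant length.

Where they cluster, I'll compare the mean's 95% interval with both surveyed legs and with the directions to the release spot and the transposed corner and nest. A stretch matching the leg across the track counts towards homing, even if it starts well short of the corner. Homing ends where directions disperse.

I only know of this switch in Veromessor pergandei. These ants may not do it, and their second stretches are how I'll find out.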